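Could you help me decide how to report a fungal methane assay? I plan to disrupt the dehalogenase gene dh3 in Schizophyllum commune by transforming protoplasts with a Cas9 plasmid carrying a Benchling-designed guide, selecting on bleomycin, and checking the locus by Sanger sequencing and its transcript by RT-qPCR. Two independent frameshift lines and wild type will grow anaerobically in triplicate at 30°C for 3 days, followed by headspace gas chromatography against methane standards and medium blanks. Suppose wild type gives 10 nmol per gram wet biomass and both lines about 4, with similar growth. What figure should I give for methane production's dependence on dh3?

Your values give a drop of 6 nmol per gram out of 10, so I would check whether background or a ceiling could distort that fraction. For an illustrative 5 g of mycelium and 100 mL of headspace, you would have 50 versus 20 nmol, or roughly 12 versus 5 ppmv. Both are readily measured by GC-FID. Even 5% residual air would add only about 0.1 ppmv, which your blanks capture.

Substrate exhaustion could make a three-day total differ from the initial rate. However, nanomoles of methane are a negligible draw on an ordinary millimolar carbon supply, and similar growth argues against the mutants simply being less vigorous. A scarce precursor could still limit production, so describe the result as accumulated yield. Two independent frameshifts agreeing also make an incidental transformation effect unlikely.

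I would report that disrupting dh3 reduced methane yield by about 60%, from 10 to about 4 nmol per gram wet biomass over three anaerobic days at 30°C. Give each line's blank-corrected value separately. About 60% of production depends on dh3 under these conditions, while about 40% persists by routes this experiment does not identify.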